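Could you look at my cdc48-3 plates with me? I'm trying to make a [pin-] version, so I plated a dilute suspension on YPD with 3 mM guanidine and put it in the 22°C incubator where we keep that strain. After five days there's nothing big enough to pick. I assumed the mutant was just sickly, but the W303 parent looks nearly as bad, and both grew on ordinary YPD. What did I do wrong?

Probably nothing beyond using a 30°C recipe at 22°C. Guanidine at 3 mM is nearly harmless at 30°C, but at 22°C it can slow or prevent colony formation even in wild type, especially from dilute cells. Since the parent struggles too and both grow on YPD, cdc48-3 is unlikely to be the main problem.

The other real possibility is that the plates contain more guanidine than you intended. Check the arithmetic first: 3 mM is 0.29 g of the hydrochloride per liter, or 3 mL of a 1 M stock. If there's any doubt, or the plates have dried down, make fresh stock and mix it thoroughly into new agar at about 55°C.

To tell these apart, spread the parent on two plates from your current batch and put one at 22°C and one at 30°C, each beside a plain YPD control. Good colonies at 30°C within three or four days point to temperature, while poor growth on guanidine at both points to the plates.

There's no established dose for curing in the cool, so in parallel I'd spot serial dilutions of both strains on 0, 0.5, 1, 2 and 3 mM at 25°C, which is normally permissive for cdc48-3, with a second set at 22°C. Don't judge by streaks, which can grow where dilute cells fail. Avoid pushing the mutant much warmer, as you could select suppressors. Take the highest dose that gives decent isolated colonies and passage two or three times, going by colony size, because curing depends on divisions. Lower doses may cure less completely, so test more isolates. Bag your original plates and move them to 25°C too, as they may be pickable in another week, but don't count on it.

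Afterward, restreak without drug and check six to ten colonies with Rnq1-GFP, looking for diffuse fluorescence beside known [PIN+] and [pin-] controls. Confirm that they are still temperature sensitive and grow on glycerol, since guanidine induces petites. If no dose both permits growth and cures, transiently express dominant-negative Hsp104 from a plasmid you can then lose.

Before investing another week, check your starting strain for foci if you haven't already. It could be [pin-] to begin with.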